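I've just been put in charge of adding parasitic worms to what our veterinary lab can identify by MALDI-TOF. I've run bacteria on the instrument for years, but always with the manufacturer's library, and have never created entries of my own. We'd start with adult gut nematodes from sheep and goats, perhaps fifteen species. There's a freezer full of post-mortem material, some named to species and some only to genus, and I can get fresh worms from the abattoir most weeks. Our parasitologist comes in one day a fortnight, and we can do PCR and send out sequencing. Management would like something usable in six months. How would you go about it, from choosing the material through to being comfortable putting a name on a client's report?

I'd build a small in-house library from sequence-confirmed worms, then validate it blind. Six months is realistic for the common species, with rarer ones added later.

1. In month one, agree the species list and collect mainly fresh worms, aiming for five to ten per species, both sexes, from at least three farms. Use the freezer to fill gaps, treating its labels as provisional.

2. Save your parasitologist's days for identifying specimens, especially males. Keep heads and tails as vouchers, and divide the middle between MALDI and ITS-2 sequencing. For tiny worms, photograph first and use an end for PCR. Even a perfect GenBank match can carry a wrong name, which your library would inherit, so check that each sequence groups with several independently identified members of that species and that its close relatives have ITS-2 records too. Hold back any worm whose sequence and morphology disagree.

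3. In month two, fix one extraction method. Wash well in saline, then water and 70% ethanol. Dry, grind in 10 to 30 µl of 70% formic acid according to size, add equal acetonitrile and spin. Spot 1 µl and overlay with HCCA. Compare fresh with frozen worms now, and avoid formalin-fixed material.

4. In months three and four, create one entry per worm, using your usual 2 to 20 kDa range. Read eight spots three times and keep at least 20 good spectra. Ask the manufacturer about library software and training early. Run host blood and gut lining too, since haemoglobin can dominate Haemonchus spectra.

5. In month five, test new worms from other farms blind against sequencing, ideally 20 per common species, plus species absent from the library. Set your own score threshold and margin over the next species on a separate batch beforehand, because bacterial cutoffs may not transfer.

6. In month six, lock the library version and write the SOP. I'd report a species once at least 95% of its test worms are identified correctly, with no wrong names accepted.

Where close relatives overlap, as Trichostrongylus or Cooperia may, report the genus and offer sequencing. Keep sequencing all doubtful results and about one in ten routine ones initially.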